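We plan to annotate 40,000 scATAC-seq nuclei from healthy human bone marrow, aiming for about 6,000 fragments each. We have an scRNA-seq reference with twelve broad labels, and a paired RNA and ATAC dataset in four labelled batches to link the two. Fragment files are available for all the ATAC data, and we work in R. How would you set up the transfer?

Begin with how little you will see of each nucleus: a few thousand fragments, scattered over far more possible sites. When most features go undetected in any one observation, two observations of the same kind can look very different. Pooling related features sacrifices detail, but may remove more noise than signal.

Your thinly sampled features are peaks. They are tempting, because they retain distal enhancers and the paired dataset, or bridge, makes shared features unnecessary. Yet in marrow they tend to mislabel more cells than gene activity scores do, probably because of that sparsity.

So start with gene activity. Count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization for bridge and query. Keep the bridge, and use this matrix as its ATAC modality. In Seurat, compute the bridge's ATAC reduction from it and project your nuclei into that.

The evidence is narrow, so measure the gain. Map the labels to common categories, let each of your four batches serve as the bridge in turn, and predict the others from ATAC alone. Run both inputs, and keep the one with the lower mean of the per-type misclassification rates.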